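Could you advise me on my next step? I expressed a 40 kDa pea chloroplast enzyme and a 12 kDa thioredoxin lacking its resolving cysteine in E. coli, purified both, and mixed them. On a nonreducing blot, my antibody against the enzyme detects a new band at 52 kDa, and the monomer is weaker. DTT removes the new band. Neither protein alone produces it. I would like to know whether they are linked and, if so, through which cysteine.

Read this as a mixed disulfide and go on to map it. A band of that size seen only without reductant deserves suspicion in leaf extracts, where the Rubisco large subunit can give nonspecific signal. Your proteins were purified from E. coli, so there is no Rubisco in the tube. The need for both proteins, the monomer loss and the reversal by DTT all support the ordinary interpretation. Replace each candidate cysteine in the enzyme with serine, repeat the mixing, and see which variant loses the band. Confirm the linkage by mass spectrometry of an unreduced digest.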